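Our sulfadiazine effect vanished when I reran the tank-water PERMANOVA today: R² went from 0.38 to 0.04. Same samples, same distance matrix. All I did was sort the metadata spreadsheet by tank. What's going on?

Almost certainly the metadata rows no longer line up with the distance matrix. Functions such as vegan's adonis2 match samples by position, not by name, so sorting the sheet effectively shuffled your treatment labels.

In R, with d as your dist object, run identical(labels(d), as.character(meta$SampleID)). If it returns FALSE, reorder with meta <- meta[match(labels(d), meta$SampleID), ] and rerun. R² should return to exactly 0.38, although the p value may wobble because the permutations are random.

If the IDs match and you still get 0.04, you may have sorted only some columns, separating the IDs from their treatments. Check a few samples against the tank records, and restore the original file or an earlier version rather than repairing it by hand. If the sheet is intact, check that the formula is unchanged, because putting tank ahead of treatment in a sequential test absorbs the treatment effect.

Run the same ID check on the original metadata too, since 0.38 is only trustworthy if that version was aligned. Then put the identical() call inside stopifnot() just before the PERMANOVA, so any future mismatch stops the script.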